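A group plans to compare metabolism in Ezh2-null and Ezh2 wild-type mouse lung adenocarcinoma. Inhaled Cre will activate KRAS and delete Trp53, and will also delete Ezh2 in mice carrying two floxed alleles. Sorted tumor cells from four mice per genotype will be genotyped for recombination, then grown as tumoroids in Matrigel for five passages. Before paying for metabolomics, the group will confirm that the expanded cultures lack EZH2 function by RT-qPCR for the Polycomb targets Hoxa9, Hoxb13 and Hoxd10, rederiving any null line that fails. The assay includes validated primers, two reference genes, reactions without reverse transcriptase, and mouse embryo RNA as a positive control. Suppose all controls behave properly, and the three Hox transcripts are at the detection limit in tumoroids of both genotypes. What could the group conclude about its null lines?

The embryo RNA shows that the primers can detect these transcripts, and the reference genes show that the tumoroid samples contain usable cDNA. I therefore accept that all three Hox genes are essentially silent. The difficulty is whether they would have to switch on in a lung tumor cell that had lost EZH2.

I see no reason that they must. Removing a repressor permits transcription only if the necessary activators are present and other barriers are absent. These are posterior Hox genes, normally associated with regions far from the lung, and they may remain silent through DNA methylation, PRC1 or residual methylation of H3K27 by EZH1. Testing three does not give me three independent chances, because they can share those restraints. Nor does embryo RNA show that deleting Ezh2 induces them in this tissue. A truly null culture could give exactly this result.

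Could the cultures nevertheless have retained EZH2? Cre can activate KRAS without recombining both Ezh2 alleles, and the genotyping preceded five passages. A small population retaining an allele could have expanded if it grew better in Matrigel. The original genotype makes loss plausible, but it describes the cells that were seeded, and their descendants may be present in quite different proportions. An overgrown culture would also have silent Hox genes.

These explanations demand opposite actions, and the assay cannot separate them. Calling the lines failures could mean discarding good cultures and deriving replacements that fail the same test. Accepting them unchecked could mean paying to compare two EZH2-expressing groups and wrongly finding no metabolic effect.

I am confident only that the lines' status is unresolved, so I would keep them and postpone metabolomics. I would repeat the recombination genotyping at passage five and immunoblot for EZH2 and H3K27me3, with total H3 and wild-type tumoroids for comparison. Lines showing complete recombination, loss of intact EZH2 and markedly reduced H3K27me3 would go forward regardless of their Hox results.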